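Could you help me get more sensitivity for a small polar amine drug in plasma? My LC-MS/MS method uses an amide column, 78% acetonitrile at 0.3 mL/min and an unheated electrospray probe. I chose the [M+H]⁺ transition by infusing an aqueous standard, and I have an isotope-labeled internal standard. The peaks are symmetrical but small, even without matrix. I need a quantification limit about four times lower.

Most people would raise the nebulizing gas and watch the existing transition. Here that can backfire, because extra gas and fast LC flow can drive the signal into the acetonitrile adduct until [M+H]⁺ vanishes, even as total signal grows. I suggest this plan.

1. Acquire full scans through the column under your assay conditions. Look 41 m/z units above your precursor.
2. Record both ions' absolute intensities at several nebulizer settings and at 0.1 to 0.3 mL/min.
3. Apply strong drying. If the adduct still dominates, make it your precursor. Should you have to keep [M+H]⁺, lower both nebulizing gas and LC flow. Cutting the acetonitrile risks your retention.
4. Choose two skeletal fragments, since solvent loss is less selective. Calibrate on area ratios to the labeled standard's adduct, with source settings fixed.
5. Compare slopes, matrix factors and sample concentrations between precursors.

A severalfold gain is plausible, but the evidence covers only one analyte and instrument model. Calibrate down to your target, and require accuracy within ±20% and CV at most 20% there.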